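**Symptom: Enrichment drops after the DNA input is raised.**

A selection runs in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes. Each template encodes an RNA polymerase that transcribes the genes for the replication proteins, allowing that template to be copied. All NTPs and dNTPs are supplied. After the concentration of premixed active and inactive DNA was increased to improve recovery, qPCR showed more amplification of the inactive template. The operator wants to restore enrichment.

**Likely cause:** Active and inactive templates are landing in the same liposome, where both are copied.

**What to rule out:** Inactive DNA can also amplify when the selected enzyme makes a small, free product, such as a nucleotide, that reaches neighboring liposomes. Such selections warrant about 30 mol% cholesterol and a test mixing separately prepared populations. Here every liposome already receives all its nucleotides. Activity produces RNA and then protein, both of which stay inside, so there is no reason to reformulate the membrane.

**Remedy:**

1. Keep the lipids and prepare a dilution series of the premixed DNA, extending below the original concentration.
2. Incubate with DNase outside the liposomes, and measure both templates by specific qPCR.
3. Calculate each amplification as E^(Ct_start − Ct_end), with E being the factor per cycle. Divide the active value by the inactive value to obtain enrichment.
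4. Choose a concentration that restores enrichment and leaves enough active DNA to recover.

If you need more material, prepare a larger volume of liposomes at that concentration.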